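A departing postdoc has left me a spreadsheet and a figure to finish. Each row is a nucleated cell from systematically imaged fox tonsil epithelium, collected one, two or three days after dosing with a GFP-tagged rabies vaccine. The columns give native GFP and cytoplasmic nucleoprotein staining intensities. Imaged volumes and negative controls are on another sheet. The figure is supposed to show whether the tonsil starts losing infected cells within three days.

Nucleoprotein keeps accumulating after day 1, and some cells full of it have no detectable GFP, although the two signals initially agree. Filtering on green would thus discard later rows preferentially and could manufacture the loss I am looking for. I will filter solely on nucleoprotein above the negative controls and divide each animal's count by its imaged volume. GFP becomes a descriptive label. The pattern rests on little evidence, so I will plot green counts alongside. A drop confined to that curve would point to reporter loss.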